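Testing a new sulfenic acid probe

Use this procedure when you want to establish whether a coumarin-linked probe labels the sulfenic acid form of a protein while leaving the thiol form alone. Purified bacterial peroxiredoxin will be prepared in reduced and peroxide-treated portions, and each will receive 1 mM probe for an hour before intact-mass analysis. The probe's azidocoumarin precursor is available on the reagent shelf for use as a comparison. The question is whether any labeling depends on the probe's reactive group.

Spectra of reduced bacterial peroxiredoxin gain two species within an hour of meeting millimolar azidocoumarin, without copper or alkyne.

1. Use the aminocoumarin as the dye-only control, because the azide's reaction could be mistaken for dye reactivity.
2. If any tube contains azide, search for the reagent mass minus 28.01 Da, because the full-mass adduct does not appear.
3. Search below the parent as well, because the species assigned as sulfur loss lies at −32.06 Da.
4. Accept selectivity when the probe labels only peroxide-treated protein and the aminocoumarin labels neither portion.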